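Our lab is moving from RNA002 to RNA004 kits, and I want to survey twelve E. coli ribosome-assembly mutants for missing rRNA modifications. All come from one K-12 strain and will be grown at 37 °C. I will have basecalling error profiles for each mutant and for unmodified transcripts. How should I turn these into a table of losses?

Each entry in that table will rest on a negative result from a newly changed instrument. A negative carries weight only if a positive would have shown up, and success with one target doesn't guarantee success with another of the same kind.

In your survey, a site that RNA004 cannot see would look lost in all twelve mutants, suggesting a shared assembly defect. Excluding its entire chemical class could hide a true defect instead. With RNA002 and ELIGOS, for unknown reasons, m6A2030 is normally called while m6A1618, the three m5C sites and m4Cm1402 are not. A missing A2030 call there suggests reduced RlmJ methylation. Labs have had mixed results even with that setup, and your blind spots may be different.

Establish detectability afresh, one site at a time. Put the K-12 parent through the same kit, basecaller and analysis, and tune the thresholds on its known sites, inspecting about five nucleotides on either side. Enter "candidate loss or reduction" only where the parent gives a call and a well-covered mutant doesn't. Enter "undetermined" where both are silent or coverage is thin. Then confirm the candidates with a site-specific assay.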